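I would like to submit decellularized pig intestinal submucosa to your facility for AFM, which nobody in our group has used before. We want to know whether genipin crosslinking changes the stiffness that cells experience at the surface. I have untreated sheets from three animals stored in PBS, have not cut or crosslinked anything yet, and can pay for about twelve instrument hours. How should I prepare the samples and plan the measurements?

I would compare paired untreated and crosslinked pieces from each animal by indentation in PBS with a spherical probe, which measures stiffness at roughly the scale of a cell.

Before cutting, look for the smooth and wrinkled regions that run side by side in jejunal submucosa, and photograph them. They may respond differently to crosslinking, so keep each pair within one region.

Cut six 8 mm discs per animal from neighboring areas of the region you will seed, keeping track of the side your cells will contact. Randomly assign three to each treatment, giving twelve discs to measure and six for setup and spares. If you will seed both regions, measure one pair from each per animal and analyze them separately. A reasonable starting treatment is 0.5% genipin in PBS for 24 hours at 37 °C, followed by thorough washing. Incubate controls identically, including any solvent. Hold the discs flat, because crosslinking sets curls permanently. Store them at 4 °C and measure within a few days, without drying or freezing.

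To mount, blot the underside and place each disc, cell side up, on a very thin film of quick epoxy in a 35 mm dish, checking first that the dish fits our stage. Keep the top moist while it sets, then cover with PBS. Practice on offcuts, since loose tissue reads falsely soft and absorbed glue falsely stiff.

Start with a 5 to 10 µm sphere on a calibrated cantilever of about 0.1 to 0.3 N/m, indenting 0.5 µm at 2 µm/s. Have a stiffer lever ready in case treated discs barely indent. Collect three well separated 50 µm maps of 8 by 8 points per disc, and fit the approach curves with the Hertz model over the same depth throughout. A sharp tip is better only if you also want fibril images.

Book two assisted hours as a pilot, then two five-hour sessions, measuring each animal's pairs together and alternating treatments. Take the median per disc and average by animal and treatment. Your sample size is three, so show each animal's fold change.

Genipin turns tissue blue and makes it fluoresce red, so test a spare before planning any cell staining.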